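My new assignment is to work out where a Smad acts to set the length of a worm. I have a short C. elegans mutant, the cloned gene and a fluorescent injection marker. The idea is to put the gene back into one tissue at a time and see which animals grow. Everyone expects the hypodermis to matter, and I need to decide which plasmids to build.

The usual approach is to drive the gene with rol-6 or dpy-7 and dismiss the hypodermis if nothing grows, but that risks a false negative. These collagen promoters can rescue a cuticle defect and still fail with a Smad. Their cycling with molts might explain this, although that is untested.

I'll therefore start with elt-3, expecting only partial rescue. I'll use a null allele if I can, and put the same cassette behind the native promoter to see what is attainable.

My other priority is combinations. I'll inject myo-2 and marg-1 pharyngeal constructs with and without any hypodermal construct that fails alone. If adding it gives longer worms, the hypodermis probably contributes.

I need several lines each, founded from fluorescent larvae so that I don't select for size. I'll measure 96 hours after egg laying at 20°C and again around 120 hours, since faster maturation inflates early rescue. Percentage gain is 100 × (transgenic mean / non-transgenic sibling mean − 1).

Reports conflict, and dpy-7 has worked for some groups, so I'll check the ranking with my own cassette.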